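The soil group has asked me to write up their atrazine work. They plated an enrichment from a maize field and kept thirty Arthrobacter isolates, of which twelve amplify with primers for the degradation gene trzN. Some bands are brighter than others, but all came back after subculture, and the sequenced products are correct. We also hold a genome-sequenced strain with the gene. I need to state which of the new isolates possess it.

These colonies came out of a culture probably rich in trzN DNA, and endpoint PCR needs very little. Subculturing does not reliably clear a trace signal, while sequencing only tells me what was amplified. The deciding question is whether the gene is about as plentiful as the chromosome.

I'll take DNA from early purified cultures and run replicate qPCRs for trzN and single-copy *recA* at equal input. Our sequenced strain, a noncarrier, and an extraction blank go on the plate too. After checking melting curves, I'll get each assay's E = 10^(−1/slope) from Cq plotted against log10 template.

Then R = E_trzN^ΔCq_trzN / E_recA^ΔCq_recA, with each ΔCq being the sequenced strain's value minus the isolate's.

I expect carriers near 1, allowing for plasmid copy number. Anything around 0.001 or below, some ten cycles late or more, I'll describe as trace. Middling values send me back to individual colonies to look for mixture or gene loss. These boundaries have little validation behind them, so I'll check genomes from both ends of the range before writing.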